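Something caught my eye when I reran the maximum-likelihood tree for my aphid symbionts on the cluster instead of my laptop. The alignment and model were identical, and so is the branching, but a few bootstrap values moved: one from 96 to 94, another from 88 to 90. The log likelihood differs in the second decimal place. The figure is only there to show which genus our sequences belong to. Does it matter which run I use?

No, either run is fine. Bootstrapping resamples the alignment at random, so a different seed gives slightly different values. With 100 replicates, support near 90 has a standard error of about three points, and with 1,000 it is about one, so your shifts are unremarkable. The tiny likelihood difference is what you would expect from different starting points, optimisation tolerances or rounding between machines.

Use whichever run has the tidier records, and take both the tree and its support values from that one. Keep the log, and note the program version, model, seed and number of replicates for your methods.

What matters for the figure is that your sequences fall within a well-supported clade of named members of the genus, ideally including the type species, with neighbouring genera shown for comparison. If they do, go ahead and finish it.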